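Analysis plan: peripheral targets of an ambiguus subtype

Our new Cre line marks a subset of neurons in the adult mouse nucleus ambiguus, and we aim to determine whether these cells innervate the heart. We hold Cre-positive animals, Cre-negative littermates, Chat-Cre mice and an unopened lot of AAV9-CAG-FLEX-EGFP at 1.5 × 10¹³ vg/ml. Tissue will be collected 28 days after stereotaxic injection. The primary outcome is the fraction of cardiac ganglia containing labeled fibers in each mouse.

The stock will be diluted tenfold before any animal is injected. Concentrated virus seems the natural choice for long axons, but AAV in the ventrolateral medulla has been reported to produce sudden toxicity two to three weeks after delivery. Mice could thus recover normally and still be lost before day 28.

1. We will combine 2 µl of stock with 18 µl of cold sterile PBS, giving 1.5 × 10¹² vg/ml.

2. The right nucleus will receive 50 nl at each of three rostrocaudal positions roughly 300 µm apart, since cardiac neurons are scattered along it. The pipette will rest for five minutes before every withdrawal.

3. Dose will be recorded as titer (vg/ml) × volume (nl) × 10⁻⁶, which is 7.5 × 10⁷ vg per site and 2.25 × 10⁸ vg per mouse.

4. A pilot group will complete all 28 days before the main cohort begins. Weight, breathing and activity will be logged daily, with particular attention from week two, against humane endpoints fixed in advance. Late deterioration will prompt a lower dose. Any change of vector or lot will require another pilot.

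5. After perfusion, heart sections will be immunostained for EGFP and the ganglion marker PGP9.5, and treated with 0.1% Sudan Black to quench autofluorescence. We will then score each ganglion for labeled fibers.

6. An animal will be included only if EGFP appears in ChAT-positive ambiguus neurons and is absent from the dorsal motor nucleus of the vagus, which also supplies the heart. Cre-negative littermates should show no label.

7. If the subtype shows no projection, identically treated Chat-Cre mice will establish whether we can detect one. Detection will be improved before any dose increase is considered.

The cause and frequency of the toxicity are unknown, and support for low-dose labeling is limited. Our titer is therefore provisional until the pilot confirms both tolerance and signal.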